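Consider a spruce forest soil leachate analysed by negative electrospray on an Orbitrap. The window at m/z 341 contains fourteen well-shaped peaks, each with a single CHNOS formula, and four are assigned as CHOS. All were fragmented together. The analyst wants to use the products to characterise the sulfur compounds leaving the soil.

Match measured precursor-minus-product masses against reference losses that include P, Cl and F before applying any subformula filter. Even well-shaped peaks, especially CHOS ones, can cover unresolved ions containing these elements, and filtering erases their evidence. Recalibrate, retain unassigned fragments, start at ±0.2 mDa and count the matches that contradict each formula. Where these recur more often than decoy matches, flag the peak and reassign it with the extra elements. Support for this approach is still limited, so confirm suspects through isotopologues or higher resolution.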